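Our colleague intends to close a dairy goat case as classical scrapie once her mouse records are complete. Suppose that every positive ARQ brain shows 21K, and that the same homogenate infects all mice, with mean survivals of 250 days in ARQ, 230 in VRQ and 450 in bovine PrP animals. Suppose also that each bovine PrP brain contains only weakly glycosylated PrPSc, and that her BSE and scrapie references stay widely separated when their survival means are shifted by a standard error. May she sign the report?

Yes, her reading is right. A scrapie call is unsafe when it rests on 21K in ARQ mice alone, because experimental goat BSE gives that band in a minority of tgShpIX animals. Her file, however, includes transmission in all three hosts and individual bovine PrP blots, so the review only needs to read through them.

First, convert mean survival to a score. The scale gives 1.00 for less than 200 days, 0.83 for 200–299, 0.67 for 300–399, 0.50 for 400–499, 0.33 for 500–599 and 0.17 for anything longer. Her ARQ and VRQ groups each score 0.83, and her bovine PrP group scores 0.50.

Second, multiply each score by the fraction of mice positive. That fraction is one throughout, so the efficiencies are also 0.83, 0.83 and 0.50.

Third, compare VRQ with both other hosts. Goat BSE would leave it lower than each by around 0.5 or more. Here it equals ARQ and exceeds bovine PrP by 0.33, so there is no VRQ deficit at all. Transmission is also good, which removes the worry that a weak inoculum has made the comparison uninformative.

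Fourth, read the individual brains. BSE is mostly diglycosylated in bovine PrP mice, and hers are all weakly glycosylated. A 19K band in those mice would not change the verdict, since scrapie commonly produces a less glycosylated 19K form in that host.

Finally, look at the references. They remain well apart after allowing for the standard errors, so the comparison discriminates in her laboratory.

The transmission profile and the blots both support scrapie, which is the condition for excluding BSE. She needs no further mice or passages, and should sign the report as classical scrapie.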